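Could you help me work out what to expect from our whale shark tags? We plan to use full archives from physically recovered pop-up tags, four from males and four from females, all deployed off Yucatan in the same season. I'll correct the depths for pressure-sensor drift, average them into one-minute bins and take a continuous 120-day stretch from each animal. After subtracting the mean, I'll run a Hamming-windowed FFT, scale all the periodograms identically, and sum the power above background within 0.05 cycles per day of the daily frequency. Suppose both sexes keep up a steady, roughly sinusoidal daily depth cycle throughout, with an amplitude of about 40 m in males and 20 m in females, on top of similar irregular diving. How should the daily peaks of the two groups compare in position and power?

The daily cycle reaches the analysis nearly intact. Recovered archives avoid satellite transmission gaps, drift correction removes changes much slower than a day, and one-minute averaging loses virtually none of a 24-hour oscillation. Subtracting the mean removes only the constant depth.

The Hamming window could conceivably distort the peak, since it reduces power and spreads it into neighbouring frequencies. However, 120 days gives a resolution of about 0.0083 cycles per day, so the main lobe extends about 0.017 either side, well inside the 0.05 summation band. The sidelobes carry negligible power, the peak stays centred, and the attenuation is the same for both sexes.

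Irregular diving also contributes power to that band. It would need to rival the daily signal to obscure the comparison, which is unlikely for a steady 20 m cycle concentrated into a few bins over 120 days. Background subtraction removes its average contribution, leaving some scatter.

Both groups should therefore peak at one cycle per day. Because power scales with amplitude squared, males should show about four times the summed power of females, corresponding to roughly 800 versus 200 m² if the spectra are normalized to variance with window correction.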